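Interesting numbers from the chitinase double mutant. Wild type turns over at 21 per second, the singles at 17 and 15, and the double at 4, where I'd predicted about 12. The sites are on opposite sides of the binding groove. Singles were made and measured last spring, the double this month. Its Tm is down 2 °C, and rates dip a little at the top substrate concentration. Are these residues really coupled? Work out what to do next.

They may be, but these numbers don't establish it. The threefold shortfall is only about 0.65 kcal/mol, and you are comparing preparations made months apart.

The dip suggests substrate inhibition or transglycosylation, which can depress fitted kcat, or an inner filter effect if you read fluorescence. Check product standards at your highest substrate concentration, then assay all four together across about twelve concentrations, fitting substrate inhibition where needed. The 2 °C drop matters little if you assay well below Tm.

If the gap remains, make all four side by side from one gene background at one expression temperature, ideally three times. If your chitinase folds with difficulty, different codon usage or temperature might shift apparent kcat with little change in Tm. Measure the functional fraction by inhibitor titration, using allosamidin if it binds tightly. A double near the newly calculated prediction means additivity. A reproducible threefold deficit supports coupling, plausibly through the bound sugar, which you could probe with different oligosaccharide lengths.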